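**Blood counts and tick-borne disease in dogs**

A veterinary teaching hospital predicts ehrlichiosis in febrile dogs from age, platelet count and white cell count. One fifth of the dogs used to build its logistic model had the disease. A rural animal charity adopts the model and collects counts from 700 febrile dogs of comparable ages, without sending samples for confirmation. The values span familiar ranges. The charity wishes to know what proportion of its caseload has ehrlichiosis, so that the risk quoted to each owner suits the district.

The proportion should come from reference testing of a random sample of the charity's eligible dogs, chosen without regard to score. About 100 dogs give a 95% margin of ten percentage points, and halving that margin takes four times as many.

Blood counts alone are a poor substitute. The average predicted risk is drawn towards the original one fifth. Methods designed to remove that pull, such as expectation-maximisation or inverting the confusion matrix, require affected and unaffected dogs each to resemble their hospital counterparts closely. If babesiosis lowers platelets in some rural dogs, these methods can attribute it to ehrlichiosis. Inversion may even return a proportion above one. Experience with these errors comes from human dengue models, so their size and direction in dogs are uncertain. Comparing each estimate with the tested sample provides a check.

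With measured prevalence π, multiply each dog's predicted odds by [π/(1 − π)]/0.25, where 0.25 is the training odds. The revised risk is odds/(1 + odds). Plot revised risks against confirmed outcomes, ideally in other dogs, and recalibrate or retrain if they disagree. Select the treatment threshold using local animals.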